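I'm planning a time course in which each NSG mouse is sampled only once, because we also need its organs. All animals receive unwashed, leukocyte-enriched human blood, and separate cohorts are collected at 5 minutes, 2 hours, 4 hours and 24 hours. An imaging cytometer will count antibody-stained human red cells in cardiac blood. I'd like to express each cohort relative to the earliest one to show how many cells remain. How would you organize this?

Make the injected mixture your reference. Spike each dose with about 20 µl of washed mouse red cells whose fluorescence your imager can detect, and count human and fluorescent cells in an aliquot. For each animal, the circulating share of the dose is its human-to-fluorescent ratio divided by the aliquot's ratio.

Your earliest cohort cannot represent the full dose, because human cells are partly sequestered within 5 minutes, however you sample or count them. With this preparation, that cohort sits at a temporary low. Relative to it, the 2- and 4-hour cohorts will probably exceed 100% with no preceding dip, which you could easily mistake for uneven injections. Expect little at 24 hours.

Keep doses and body weights alike, and pilot several collection times starting at 1 minute to find the low point. Similar fluorescent cell frequencies across cohorts would support a real return of human cells. Present raw, normalized and mixture-referenced values together.

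The mechanism remains an inference. Examine liver and lungs, but do not expect them to account for all the missing cells.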